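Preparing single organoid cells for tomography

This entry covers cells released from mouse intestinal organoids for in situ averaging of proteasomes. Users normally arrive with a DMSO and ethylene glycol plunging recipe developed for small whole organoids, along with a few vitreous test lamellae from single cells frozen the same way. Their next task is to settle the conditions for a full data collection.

1. Treat the organoid dose as an upper limit. Single cells cool faster, and unnecessary cryoprotectant takes away the contrast that alignment relies on. Vitreous test lamellae cannot expose an overdose.
2. Prepare a descending series, including 3.5%, 2.33% and 1.75% of each agent, a lower dose and none. For orientation, 35 µm mouse blastomeres vitrify at 2.33% each, about a third of the intact-embryo dose, but incompletely at 1.75%. The threshold for organoid cells must be measured.
3. Keep exposure times and blotting constant, and spread the cells out. Close neighbours are hardest to vitrify and can make an adequate dose seem too low.
4. Mill several cells from several grids per dose and look for crystalline reflections. Continue downward until vitrification fails or you reach zero, since stopping earlier leaves the minimum unknown.
5. Adopt the lowest dose that is consistently vitreous. This preserves the most contrast without ice damage.
6. Compare it with the original recipe at similar thickness and defocus. Both also affect contrast, and the size of the benefit is not established.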